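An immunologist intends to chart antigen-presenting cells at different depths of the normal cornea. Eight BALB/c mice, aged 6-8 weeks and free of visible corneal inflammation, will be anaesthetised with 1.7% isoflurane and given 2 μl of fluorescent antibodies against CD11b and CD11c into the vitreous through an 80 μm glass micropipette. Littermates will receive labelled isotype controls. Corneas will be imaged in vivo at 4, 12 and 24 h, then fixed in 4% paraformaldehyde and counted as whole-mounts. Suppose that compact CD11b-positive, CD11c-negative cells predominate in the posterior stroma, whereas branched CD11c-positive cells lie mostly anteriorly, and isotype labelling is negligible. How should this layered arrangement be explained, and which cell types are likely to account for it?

Let's draw the cornea, roughly 100 μm thick, with antibody arriving mainly from the aqueous behind it. We first ask whether delivery could create the layers. If we take a rough stromal diffusion coefficient of 1 to 10 μm² per second, IgG crosses that distance in minutes to a few hours. Entry across the endothelium is slower, so the 4 h image may be incomplete, but 24 h allows ample spreading. The direction also helps us: anti-CD11c passes the posterior cells to reach the anterior ones, so poor access cannot readily explain their negativity.

Could antibody run out? Assuming a stock of roughly 0.2 to 0.5 mg/mL, we inject a few trillion molecules. Ten thousand or so corneal cells with roughly 100,000 sites each offer about a billion sites. Even if only 1% reaches the cornea, we have more than a tenfold excess, so depletion is unlikely to produce the pattern.

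Next we consider whether the compact cells were recruited by the injection. Two microlitres is substantial beside a vitreous volume of roughly 5 μl, and neutrophils are also CD11b-positive and CD11c-negative. Negligible isotype labelling argues against nonspecific uptake, but does not exclude recruitment. Still, the fine puncture spares the cornea, and an infiltrate should advance from the limbus over the time course, with no strong reason to form a posterior layer. Nuclear shape and Ly6G staining in the whole-mounts would readily distinguish it.

We should therefore read this as real stratification of resident myeloid cells. The branched anterior CD11c-positive cells are most likely dendritic cells, including Langerhans-type cells where they lie within the epithelium. The compact posterior CD11b-positive, CD11c-negative cells are most likely monocyte-lineage macrophages, which F4/80 or CD64 staining would support. Different local niches plausibly maintain the arrangement, with dendritic cells sampling antigen near the exposed surface and macrophages handling clearance and innate defence deeper down.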